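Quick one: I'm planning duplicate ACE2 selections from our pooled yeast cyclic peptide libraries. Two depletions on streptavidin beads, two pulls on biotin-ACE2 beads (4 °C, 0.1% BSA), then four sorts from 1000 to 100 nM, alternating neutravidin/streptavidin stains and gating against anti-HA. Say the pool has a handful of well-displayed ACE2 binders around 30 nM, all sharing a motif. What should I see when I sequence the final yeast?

My first thought is that cyclic peptide libraries readily yield streptavidin binders, often carrying HPQ. To take over here, though, they would have to survive two depletions and then stain with neutravidin as well, which generally recognizes different peptides. Generally sticky clones are discouraged by the BSA and washes, and would have to stay as bright as true binders through four sorts. I expect a few stragglers at most.

Next I wonder whether the real binders could be lost. Multivalent bead capture should hold 30 nM binders well, and with ACE2 in excess their occupancy is roughly 97% at 1000 nM and 77% at 100 nM. Some signal will be lost during washing, but well-displayed clones should remain clearly positive, and the anti-HA gate corrects for display level. That mild stringency does mean that somewhat weaker binders can survive.

So I expect the final reads to be dominated by a handful of sequences sharing the ACE2-binding motif, with largely the same clones appearing in both selections, above a low-abundance tail of weaker binders and background. Their order may differ between duplicates, and I wouldn't treat read counts as an affinity ranking, since starting abundance and growth also contribute.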